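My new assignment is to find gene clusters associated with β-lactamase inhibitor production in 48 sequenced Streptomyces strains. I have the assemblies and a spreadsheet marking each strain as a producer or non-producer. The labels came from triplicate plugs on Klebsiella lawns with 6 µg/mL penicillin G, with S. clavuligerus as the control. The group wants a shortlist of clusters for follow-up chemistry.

Ordinarily I would look for clusters present in producers and absent from the rest, but these labels may put weak producers among the negatives. I could then reject the right cluster because supposed non-producers carry it. At 6 µg/mL, residual enzyme probably protects the lawn despite partial inhibition, and neither triplicates nor a strong control would warn me.

So I will redo the labels first. Plugs from day 7–8 soy agar cultures go onto matched plates at 0, 6 and 60 µg/mL penicillin G. I need blank sterile plugs and an even lawn at 60, lowering that dose if necessary.

Penicillin-dependent zones count as candidates, including those seen only at 60, and I will confirm them by nitrocefin assay of methanol extracts with a solvent control. Strains clearing the drug-free plate remain unresolved until that assay. Complete blanks become "not detected" under the stated conditions.

Nobody knows how often the low dose mislabels strains. Running the association with both sets of labels will show whether it affects my shortlist.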